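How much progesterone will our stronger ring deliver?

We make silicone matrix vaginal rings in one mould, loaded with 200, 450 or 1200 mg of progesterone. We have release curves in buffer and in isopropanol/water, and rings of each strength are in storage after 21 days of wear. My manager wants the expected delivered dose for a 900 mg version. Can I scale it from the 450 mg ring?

The usual square-root scaling predicts about 40% more drug, but it assumes that the matrix controls delivery. The vagina holds under a millilitre of fluid, which progesterone can apparently saturate despite continuous absorption. Beyond that point, extra loading adds almost nothing.

Overlay your buffer curves and treat overlap as a warning. A closed vessel can saturate when the body does not, so assay the stored rings and subtract residual drug from initial content. If the 450 and 1200 mg rings lost similar masses, far below their isopropanol/water release, predict that same mass for 900 mg.

For a time course, fit each isopropanol/water curve to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where the burst P0 and pools A and B sum to the loading. Divide both rates by (1 + γ), choosing a separate γ for each strength to match its day-21 loss. Interpolate γ to 900 mg and apply it to that prototype's sink curve.

Evidence for this approach is limited, so check against worn 900 mg rings.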